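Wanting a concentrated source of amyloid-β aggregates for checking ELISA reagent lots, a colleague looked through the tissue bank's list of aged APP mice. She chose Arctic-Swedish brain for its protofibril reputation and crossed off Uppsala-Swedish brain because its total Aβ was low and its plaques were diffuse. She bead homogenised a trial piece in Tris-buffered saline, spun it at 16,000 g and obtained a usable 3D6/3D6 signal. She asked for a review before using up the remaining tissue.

Her extract works, but she may have rejected the richer source. At 16,000 g, dense cores mostly sediment, whereas pieces of diffuse plaque probably remain in the supernatant. A rapidly aggregating line with loose deposits can therefore give the most signal while containing less Aβ and fewer small oligomers. Her choice would be better founded at 100,000 g, where the order can reverse. She needs to match plaque compactness to her spin.

The supporting evidence is limited, so she should try both tissues. She should homogenise them identically at 1:5, spin for an hour at 16,000 g and 4 °C, and respin a portion at 100,000 g. Dilution series will give the respective concentrations, C16 and C100. The better source has the greater 16,000 g supernatant volume multiplied by the dilution factor that reaches her target signal.

If 1 − C100/C16 is large, much of the signal is suspended material. She should then avoid extra clearing, mix while aliquoting, and check first against last aliquots and fresh against frozen. A different antibody would require a new pilot.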